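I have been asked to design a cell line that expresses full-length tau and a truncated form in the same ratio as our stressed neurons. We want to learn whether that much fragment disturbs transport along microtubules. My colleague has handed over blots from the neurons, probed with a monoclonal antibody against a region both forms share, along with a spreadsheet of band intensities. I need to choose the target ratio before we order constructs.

First I need to compare this antibody's signals with Coomassie staining of the same tau forms. Sharing an epitope does not guarantee equal signal per molecule, even after denaturation. If the fragment blots weakly, I could express too little and wrongly declare it harmless.

I will digest purified tau, confirm the products by mass spectrometry, and stain and blot matching dilutions in the linear ranges. Each form gets a factor, r = blot intensity × sequence mass / stain intensity. I cannot substitute apparent mass, because tau migrates anomalously.

With I taken from the neuronal blots, my target becomes:

fragment/intact = (I_fragment/I_intact) × (r_intact/r_fragment).

Before trusting it, I will check that it recovers the stained ratio of another digest, and that the factors survive spiking into denatured neuronal lysate under my colleague's blotting conditions. Those spikes will also show whether other products could have gone unseen. Barely detectable ones need another antibody.

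The evidence for such bias is too thin to supply a ready-made correction. If my factors match within error, the spreadsheet ratio stands.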